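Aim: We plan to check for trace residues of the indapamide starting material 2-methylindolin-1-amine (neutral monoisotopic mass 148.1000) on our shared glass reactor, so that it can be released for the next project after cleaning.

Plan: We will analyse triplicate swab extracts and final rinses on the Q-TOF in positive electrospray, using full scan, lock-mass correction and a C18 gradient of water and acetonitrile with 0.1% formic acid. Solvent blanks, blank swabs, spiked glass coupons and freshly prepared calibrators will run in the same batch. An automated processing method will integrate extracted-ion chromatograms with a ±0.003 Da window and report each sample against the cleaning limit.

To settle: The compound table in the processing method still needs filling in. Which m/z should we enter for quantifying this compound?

Adding a proton to C9H12N2 gives m/z 149.1073, and for an ordinary amine we would enter that. This compound, however, is a hydrazine with one nitrogen attached to an aromatic ring. It should oxidize easily and its N–N bond is weak, so only part of what we inject may reach the detector as the protonated molecule.

A positive electrospray emitter is an oxidizing electrode. Removing one electron would give the radical cation at 148.0995, while net loss of hydride would give a diazenium ion at 147.0917. Fragmentation in the source could also give 132.0808 by loss of ammonia, or 133.0886 by loss of the amino radical. Formic acid favours protonation but does not prevent these reactions. We can be sure of the masses, but cannot confidently predict which ion will dominate on our instrument.

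Our narrow window would exclude every one of those alternatives. Mass drift is covered by the lock mass, and background and recovery by the blanks and coupons, but none of these chooses the right ion. If 149.1073 were absent, the calibrators would fail obviously and we would lose a batch. The more misleading outcome is a small signal that calibrates acceptably in clean solvent but varies with the amount of oxidation in real extracts.

The residue itself may also have changed, since a film exposed to air and cleaning agents has had more opportunity to oxidize than a fresh standard. Products formed beforehand, such as 2-methylindoline at 134.0964, should generally have their own retention times, whereas ions made in the source will coelute with the parent. That distinction keeps us from choosing a strong ion that actually belongs to a degradation product.

We should therefore leave the entry open until we have injected a fresh standard through the actual gradient and read the full spectrum across its peak. We will enter the calculated m/z of the strongest reproducible ion belonging to the compound, using 149.1073 only if the spectrum supports it. Before releasing the reactor, we should confirm that this ion gives adequate recovery from a coupon spiked at the limit and left to dry for a realistic time.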